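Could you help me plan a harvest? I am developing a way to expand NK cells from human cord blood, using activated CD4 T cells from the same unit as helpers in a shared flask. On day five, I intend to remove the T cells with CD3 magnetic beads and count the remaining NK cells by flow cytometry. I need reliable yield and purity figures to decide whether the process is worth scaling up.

The standard harvest removes everything bearing CD3, but NK cells can acquire CD3 from activated T cells during contact, so your beads may remove good product. Label the NK cells with CFSE before mixing in a pilot flask. Count live, dye-positive singlets with NK markers before and after depletion, allowing for dye dilution. Keep CD3-dim and CD4-dim cells, excluding those as bright as the flask's T cells. Define purity by NK identity too. Losses with cord blood and magnetic beads are unproven, so check the retained fraction, and sort instead if it holds many labelled cells.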